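When an antibody carrying a short antigen peptide stains the wrong immune cells, it is easy to blame clumped antibody. But the peptide itself can bind those cells, through a partner still unidentified, giving the conjugate a second destination.

Protein chemists can be misled in the other direction. A variant linked at random points to a dye-filled liposome may appear inactive although it binds well when free, probably because of poor attachment or orientation. In both fields, the joined product behaves differently from the starting material.

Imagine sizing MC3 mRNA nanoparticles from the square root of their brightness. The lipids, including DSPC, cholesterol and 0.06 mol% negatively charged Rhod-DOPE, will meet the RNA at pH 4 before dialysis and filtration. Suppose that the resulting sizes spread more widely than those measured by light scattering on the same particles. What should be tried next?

Before blaming clumps here too, notice that the calculation assigns a conjugate the habits of its unmodified parent. An added group can change both partners and position. Like the peptide on the antibody, the charged headgroup may give this lipid a second destination, the interior. Square roots would then stretch a twofold size difference to 2.8-fold, and a good batch might be discarded.

In these particles, premixed Rhod-DOPE does scale with volume, keeping nearly constant proportion to the cargo. Probably MC3, positive in acid, packs dye and RNA inside together. So replot log brightness against log scattering radius, and switch to cube roots if the slope is about 3. For a signal that reports area and justifies square roots, remake the particles with a labelled PEG-lipid.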